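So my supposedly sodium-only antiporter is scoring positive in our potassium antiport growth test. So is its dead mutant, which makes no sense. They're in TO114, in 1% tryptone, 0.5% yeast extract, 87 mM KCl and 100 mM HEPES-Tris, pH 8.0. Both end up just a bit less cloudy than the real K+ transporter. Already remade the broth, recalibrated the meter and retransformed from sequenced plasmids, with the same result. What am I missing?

Your test probably isn't selective. That broth is essentially buffered LBK, and its 87 mM KCl helps the host itself grow at pH 8.0. The dead mutant is most likely showing you background growth, so this is no evidence of potassium transport.

Run empty vector alongside. If it grows equally well, that settles it. Then omit KCl from the preculture and test broth, keeping the test at pH 8.0. Tryptone and yeast extract should supply enough potassium for the real K+ transporter to rescue while the negatives fail. Check that all grow at pH 7.0. Start at OD600 0.02 and record growth curves for at least 24 hours, because final cloudiness hides rate differences. If the controls don't separate, try small steps from pH 7.5 to 8.5, then titrate KCl back in, as some transporters may need more.

If vector does fail in the current broth while both constructs grow, suspect an expression effect unrelated to antiport, and measure K+/H+ exchange directly in everted vesicles.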